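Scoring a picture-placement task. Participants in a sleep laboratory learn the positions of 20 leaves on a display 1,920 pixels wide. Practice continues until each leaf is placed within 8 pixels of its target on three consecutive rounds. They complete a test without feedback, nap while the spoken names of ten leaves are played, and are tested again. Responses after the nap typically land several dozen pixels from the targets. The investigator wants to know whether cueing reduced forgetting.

Distance from the target serves well here. It can hide stabilization when a generous pass mark lets people learn their own displaced locations, in which case one also scores the distance between their earlier and later placements. An 8-pixel criterion, met repeatedly, leaves almost no room for such offsets, so the learned and true positions practically coincide.

Calculate each response's straight-line distance from its target, and subtract the pre-nap value from the post-nap value. Average this forgetting score by condition within each participant, then compare cued and uncued leaves with a paired test.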